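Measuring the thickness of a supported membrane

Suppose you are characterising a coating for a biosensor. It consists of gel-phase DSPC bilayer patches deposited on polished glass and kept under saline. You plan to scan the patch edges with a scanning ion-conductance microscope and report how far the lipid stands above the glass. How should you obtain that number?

Gel-phase DPTAP, DPPE and DPPG on mica show bias-dependent heights because lipid and substrate differ in charge, and averaging opposite polarities leaves errors of nanometres. Check for this with DSPC on glass by scanning one edge at +100, −100 and +100 mV, waiting 2–5 minutes after each switch. A reversible change confined to the glass-to-lipid step indicates the artifact, although agreeing readings can both be low. Take thickness from a step between stacked bilayers, or use atomic force microscopy in the same buffer at about 100 pN, checked against the expected molecular height.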